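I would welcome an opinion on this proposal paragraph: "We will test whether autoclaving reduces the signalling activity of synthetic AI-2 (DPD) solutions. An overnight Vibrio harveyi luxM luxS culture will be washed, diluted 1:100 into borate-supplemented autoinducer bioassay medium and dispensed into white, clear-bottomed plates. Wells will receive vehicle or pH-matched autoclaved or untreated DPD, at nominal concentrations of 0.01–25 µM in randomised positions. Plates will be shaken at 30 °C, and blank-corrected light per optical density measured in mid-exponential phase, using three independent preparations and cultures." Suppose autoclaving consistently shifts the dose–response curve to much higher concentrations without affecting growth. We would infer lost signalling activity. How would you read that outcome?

Light output is several steps removed from DPD binding, so I want to know whether anything else could produce this shift. The reporter lacks LuxS and cannot supply its own AI-2, while the luxM mutation removes its acyl-homoserine lactone signal. It can still make CAI-1, which could raise the baseline as density increases. However, washing reduces carryover, and both treatments are read at the same growth stage against vehicle, so I cannot see that creating a consistent difference between them.

The chemistry also seems well controlled. LuxP recognises a borated form of DPD, and supplementing the medium makes unequal boron availability unlikely. Matching pH removes another influence on luminescence. Evaporation during autoclaving would concentrate the solution and shift the curve the other way, while loss of DPD itself would be a real loss of activity from that solution.

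Could heating create something that dims the cells without slowing growth? That is possible in principle, but these products come from at most 25 µM DPD, with much less present on the rising part of the curve. Appreciable light absorption or sugar-like repression is implausible at those levels. A general luminescence inhibitor would also tend to depress the top of the curve as its dose rose, rather than simply move the response rightwards. A receptor antagonist could move it, but that would still mean the solution had less net signalling activity. Randomised positions make edge effects and light leakage poor explanations for a large, repeated shift.

I would go ahead as planned and read that outcome as a substantial reduction in AI-2 signalling activity in this reporter. I am quite confident in that inference, which does not depend on activity being abolished or on knowing what the DPD became.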